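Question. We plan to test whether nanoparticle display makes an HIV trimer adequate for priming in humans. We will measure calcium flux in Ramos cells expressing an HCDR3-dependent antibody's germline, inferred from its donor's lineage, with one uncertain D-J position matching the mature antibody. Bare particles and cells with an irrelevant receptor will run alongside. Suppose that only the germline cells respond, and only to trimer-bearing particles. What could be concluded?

Model answer. Nonspecific activation is the obvious concern, but silent bare particles and unresponsive control cells would dispose of it.

The harder issue is the leap from one reconstructed history to a claim about everybody. When an outcome arises by chance in each individual, the example that attracted attention by succeeding need not resemble the rest, and tests built on it may be too forgiving.

This receptor derives from one rearrangement that went on to yield a good antibody. Other people's junctions are trimmed and extended independently, and may usually hold something else at the uncertain site. That can matter: PG9's repertoire-informed germline lacks the detectable trimer binding of partly reverted versions, probably because the common residue and a nearby germline residue displace an envelope glycan. For other antibodies this is only a suspicion. We could conclude that the particles activate this receptor, but calling them adequate for people might overrate them.

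A screening germline should represent widely shared precursors. Search deep repertoires from several unexposed donors with a pattern running from the D motif through the J-encoded end of HCDR3, keeping the spacing and making the uncertain site a wildcard. Count clonotypes once per donor, and choose the most frequent residue, even if it is neither mature nor D-encoded. Confirm that it recurs across donors, then run the assay with that receptor and eventually with a range of natural junctions.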